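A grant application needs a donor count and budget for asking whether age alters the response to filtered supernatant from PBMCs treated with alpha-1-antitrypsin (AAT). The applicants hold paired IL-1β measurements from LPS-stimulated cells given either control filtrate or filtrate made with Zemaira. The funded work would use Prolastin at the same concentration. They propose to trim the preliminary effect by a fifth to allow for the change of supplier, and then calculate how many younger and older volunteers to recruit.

The calculation follows from how the signal is produced. AAT acts on the first cells, the filter retains the protein, and small molecules reach the second cells. The resulting suppression tracks how much AAT carried a free thiol at Cys232.

The relevant quantity is therefore protein concentration multiplied by f, where f = blank-corrected thiol molarity / protein molarity. At 4 mg/ml, this is about 77 µM × f. Zemaira's purification includes reduction, and its f is high. Prolastin's is low, whatever the buffer. Its expected suppression is thus roughly zero, leaving almost nothing for age to alter. Since donor numbers scale as (standard deviation / difference)², trimming by a fifth cannot rescue the design. ATP-triggered data cannot supply the estimate either, because they favor the oxidized form.

The order of work follows from this.

1. Check each lot's manufacture for reduction, and determine f fluorimetrically after buffer exchange. With no established cutoff, a known active lot is the reference.
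2. Assign any difference to Cys232 by iodoacetamide alkylation, trypsin digestion and mass spectrometry. Reducing beforehand would make the lots look alike.
3. Expose PBMCs to 4 mg/ml AAT for 30 minutes without serum, which would add AAT and antioxidants. Filter at 3 kDa and assay thiols straight away.
4. Incubate fresh PBMCs in the filtrates with 1 µg/ml LPS for six hours, pairing products within donors. Untreated-cell, oxidized-AAT and cell-free AAT filtrates should do nothing. An active cell-free filtrate suggests carryover.
5. Quantify secreted IL-1β, since its transcript is not expected to change.
6. Take the suppression and its variability from this pilot of the intended lot, and then choose a plausible age difference. If the lot is inactive, budget for thiol-rich AAT and keep Prolastin for comparison.

The thiol link rests on few donors and is not a proven proportional law, so f guides the choice of lot while the pilot supplies the numbers.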